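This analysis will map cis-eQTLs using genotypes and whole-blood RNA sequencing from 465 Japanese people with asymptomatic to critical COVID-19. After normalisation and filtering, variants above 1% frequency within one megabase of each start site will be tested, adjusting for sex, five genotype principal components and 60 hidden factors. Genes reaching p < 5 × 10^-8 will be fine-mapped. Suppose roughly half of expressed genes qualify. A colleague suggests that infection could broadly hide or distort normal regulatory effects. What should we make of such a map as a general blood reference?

Your colleague's mechanism is real, since COVID-19 induces interferon and inflammatory programmes and, when severe, shifts blood towards neutrophils and away from lymphocytes. But a cis-eQTL compares genotypes within your cohort, and nearby alleles are mostly unrelated to how ill someone is. A shift shared across genotypes therefore largely cancels, while differences in severity, treatment and cell mixture mainly add variance, much of which your 60 hidden factors should absorb. Ancestry could track both genotype and expression, but five principal components should be adequate in this population.

What does not cancel is a genetic effect that itself depends on cell type or activation. A lymphocyte-specific effect can be diluted, and an interferon-dependent one can appear. To spoil the map, this would have to dominate at a large share of loci. That is unlikely, because strong cis effects tend to persist across conditions, the same cell lineages remain present, and your cohort includes asymptomatic and mild cases. Finding signals for half of expressed genes at that threshold in 465 people also argues against broad masking, although it cannot show that every effect size is normal.

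The comparison with healthy references needs some care. Most differ from yours in ancestry, sample size and RNA processing as well as infection. Different allele frequencies and linkage patterns can change lead variants and credible sets even when the biology is identical, so disagreement should not automatically be attributed to COVID-19. Compare directions and sizes of effect at shared variants, ideally against healthy Japanese donors.

I would treat this as a sound, broadly usable whole-blood cis-eQTL reference, especially for Japanese and other East Asian populations. Expect most strong signals to hold in healthy blood with the same direction, with a minority of immune-responsive or cell-specific genes differing. State the cohort's origin, flag those genes with genotype-by-severity and genotype-by-cell-composition tests, and do not read a missing eQTL as proof that none exists.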